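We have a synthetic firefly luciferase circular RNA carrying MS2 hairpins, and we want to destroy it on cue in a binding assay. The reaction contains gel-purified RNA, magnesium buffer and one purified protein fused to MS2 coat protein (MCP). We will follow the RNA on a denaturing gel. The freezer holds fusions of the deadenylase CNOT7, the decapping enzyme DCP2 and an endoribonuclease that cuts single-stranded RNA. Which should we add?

Start from what makes the band disappear. An intact circle is lost only when its backbone is cut, so the loss rate is the sum of direct cutting by the fusion and cutting by anything the fusion recruits.

In mammalian cells, partners are available and the readout is often protein, so translational repression can also count. There, an enzyme's substrate is a poor guide, and tethered CNOT7 or DCP1A can strongly silence a circle, possibly through recruitment.

This reaction contains one purified protein and no translation machinery. The recruitment term is therefore zero, leaving only the enzyme's own chemistry. CNOT7 needs a free 3′ end and DCP2 needs a cap. The circle offers neither, so add the endoribonuclease.

Take samples over time, alongside a buffer-only reaction and a linear marker of the same length. Calculate the fraction remaining as the circular band's intensity divided by its intensity at time zero. One cut produces a full-length linear molecule, and further cuts produce fragments. Include a hairpin-free circle if selective cutting matters.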